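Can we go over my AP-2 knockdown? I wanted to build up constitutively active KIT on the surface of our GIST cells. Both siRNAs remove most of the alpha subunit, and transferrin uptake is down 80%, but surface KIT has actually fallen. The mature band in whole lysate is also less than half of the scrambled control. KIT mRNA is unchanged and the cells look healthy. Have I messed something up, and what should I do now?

I doubt you've messed up. Two siRNAs agree and the transferrin result shows a working block, so this is probably real. With mRNA unchanged and less mature protein overall, KIT is either being destroyed faster or maturing less efficiently.

My best bet is faster degradation. In mast cells, blocking clathrin uptake appears to divert mutant KIT into a raft-dependent route, where it is more heavily ubiquitinated and destroyed faster. This may not hold everywhere, so check it in your GIST line. Reduced supply comes next, since much mutant KIT in GIST cells sits in the Golgi, and days of knockdown could disturb its processing. Increased shedding from the surface is a third possibility.

Look first at the immature band on your existing blots. If it's unchanged, that favours loss after maturation. An increase suggests a maturation block, while a decrease suggests reduced translation or early degradation. If you harvested with trypsin, use EDTA for flow and lyse directly on the plate, because extra surface KIT could be cleaved during collection.

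Next, try blocking both routes. Treat untransfected cells for three hours with vehicle, 50 µM Pitstop 2 (clathrin), 1 µg/ml fresh filipin (rafts), or both drugs. Diversion predicts less mature KIT with Pitstop 2, little change with filipin and rescue with both. Success needs both surface staining and a preserved mature band.

If that fails, treat scrambled and knockdown cells with 100 nM bafilomycin A1 or vehicle for four to six hours. Alongside, run a cycloheximide chase at 50 µg/ml, sampling at 0, 1, 2 and 4 hours and normalising each condition to its own starting level. Faster loss of mature KIT, with preferential rescue by bafilomycin, would support lysosomal degradation. If there's no rescue, blot concentrated medium with an ectodomain antibody to check shedding. If that's negative and turnover is unchanged, follow maturation by pulse-chase.

Another way to build up surface KIT is 1 µM imatinib for four hours to overnight, provided your line is sensitive. You can then wash out the drug and follow phospho-KIT recovery to find a usable window. If KIT must stay active throughout, briefly inducing dynamin K44A is a fallback, but it could also divert KIT, so check surface and total levels together.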